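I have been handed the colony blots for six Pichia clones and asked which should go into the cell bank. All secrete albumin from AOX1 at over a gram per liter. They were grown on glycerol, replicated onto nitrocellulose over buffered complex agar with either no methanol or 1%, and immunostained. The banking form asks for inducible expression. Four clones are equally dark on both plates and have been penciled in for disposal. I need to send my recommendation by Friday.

I should keep those four for now. Strong secretors can stain fully without methanol, probably because slight derepression after glycerol deposits enough protein to saturate the stain. That explanation is untested, so I need a direct check. I will repeat the blot with an empty-vector strain as my negative control, incubating the methanol-free plates separately. Then I will grow induced and uninduced cultures at matched density and compare serial dilutions of their supernatants by Western blot. My banking recommendation will rest on those dilutions, since equally dark patches cannot establish equal expression.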